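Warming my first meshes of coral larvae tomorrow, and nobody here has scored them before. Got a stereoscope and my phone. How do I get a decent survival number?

Count the larvae on each mesh before cooling, then count intact swimmers 24 hours after warming. Survival is at most swimmers divided by that starting number. Dead larvae dissolve within hours, so counting only what remains flatters the result.

- Use loading photos for the starting count. Without them, photograph each dish immediately after warming, include larvae stuck to the mesh, and report survival of those recovered, noting that this count may include fragments.
- After rinsing, keep each mesh's larvae separately in filtered seawater at culture temperature, about one per mL.
- Look at two hours and remove obvious debris, but leave motionless, intact larvae, which may recover.
- At 24 hours, film them in shallow wells of 10 to 20, with your phone fixed to the eyepiece. Let the water settle, then record for 15 seconds.
- Score normally shaped forward swimmers, intact larvae that only spin or lie still, and dead ones separately.
- Check size, since larvae may break into normal-looking swimmers and be counted repeatedly. Photograph about 100 swimmers and 100 same-age controls with a scale, and estimate volume as 0.52 × length² × width. If swimmers are smaller, report your percentage as swimmer yield, with the ratio of median volumes.

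Run untreated larvae alongside, plus a cryoprotectant-only group if possible, and practise on the untreated ones today. If filming is awkward, count by pipetting larvae one at a time into a fresh dish.

Aim for at least three meshes, and report each percentage with the mean. Recount at 48 to 72 hours to catch delayed deaths.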